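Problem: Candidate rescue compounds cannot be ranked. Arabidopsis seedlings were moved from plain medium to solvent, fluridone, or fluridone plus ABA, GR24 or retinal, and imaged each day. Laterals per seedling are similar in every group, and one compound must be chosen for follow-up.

Ranking by totals could eliminate a compound that works. Fluridone increases laterals on pre-transfer root and decreases them on subsequent growth, so both the response and its rescue can leave the sum unchanged.

To fix this, locate each tip in the transfer-day image and count above and below that position separately, following the series through days three and four. Compare counts and lengths zone by zone. Choose the compound that brings the upper count down and the lower count up, from fluridone-only values towards solvent values.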